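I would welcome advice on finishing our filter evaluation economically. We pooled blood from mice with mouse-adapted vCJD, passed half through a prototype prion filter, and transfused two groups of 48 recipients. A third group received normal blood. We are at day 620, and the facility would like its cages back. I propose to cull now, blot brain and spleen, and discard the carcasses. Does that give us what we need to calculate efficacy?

Keep the spinal cords, because discarding them could exaggerate your efficacy. Transfused mice can have prion protein deposits that only cord immunohistochemistry detects, while some sick recipients carry transmissible disease with no demonstrable deposits anywhere. Filtration might shift cases towards these forms.

1. Where welfare permits, continue beyond two years, since silent spinal deposits are a late finding. Log tail and limb weakness.
2. From all three groups, fix cervical, thoracic and lumbar cord with roots, plus half of each brain and spleen. Freeze the rest.
3. Run your blots, but immunostain the fixed tissues regardless. Have vacuolation scored blind against the normal-blood group.
4. Make three cumulative tallies: blot positives, then all mice with specific abnormal prion protein, then those plus suspects with unexplained signs or lesions. Mark negatives without cord histology as indeterminate.
5. For each tally, divide the filtered attack rate by the unfiltered rate, subtract from one, and give confidence limits.

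Suspect atypical breakthrough if efficacy drops as the tally broadens. Silent spinal cases are known from primate donor blood, so your slides must show whether mouse donors produce them too.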